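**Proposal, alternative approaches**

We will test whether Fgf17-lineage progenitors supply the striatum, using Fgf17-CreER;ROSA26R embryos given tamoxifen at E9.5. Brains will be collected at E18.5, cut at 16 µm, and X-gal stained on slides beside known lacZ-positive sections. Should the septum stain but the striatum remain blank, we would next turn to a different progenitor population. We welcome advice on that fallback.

**Review**

Most readers would question stain penetration, but thin sections with a positive control take care of that. My concern is that the fallback treats cells that can't be seen as cells that aren't there. Tracing ancestry requires both an early marking event and a signal that lasts through differentiation. When either fails, a real destination drops off the map. Success elsewhere is limited reassurance, because different destinations can receive different cell types, born at different times.

Your pulse could catch the septum's progenitors and miss the striatum's, or recombined striatal neurons could fail to show lacZ. Either way, you would underestimate the lineage's reach and might abandon a correct hypothesis.

An unstained striatum in ROSA26R doesn't exclude a contribution, so please revise the fallback. Begin with recombination, because the striatum can be nearly blank with one driver and well labeled with another. Confirm that Cre is active before these neurons are born, remove any neomycin cassette, and compare pulses on successive days, each marking cells roughly 12 to 48 hours later.

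If the blank persists, test the reporter. Labs disagree about its completeness, but qualitative evidence suggests that it misses some Fgf17-lineage neurons even before birth, and nobody knows why. Cross the driver separately to Tau-lox-STOP-lox-mGFP-IRES-nLacZ, keeping ROSA26R for the progenitors that Tau misses. Compare at E18.5 with identical dosing and matched section levels. Striatal label with Tau alone would point to a false negative, and you should then stay with this lineage.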